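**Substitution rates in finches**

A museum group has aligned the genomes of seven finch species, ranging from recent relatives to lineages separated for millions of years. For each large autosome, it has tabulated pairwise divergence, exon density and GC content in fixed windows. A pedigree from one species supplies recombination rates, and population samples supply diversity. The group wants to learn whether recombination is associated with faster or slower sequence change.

The answer may depend on whether chromosome tips are included. Where tips recombine heavily, even a few percent of extra divergence can make the overall relationship positive while the interior relationship is negative. Removing them can therefore reverse the conclusion.

Begin by drawing divergence profiles for progressively older splits. Trim only if the growing excess lies at the tips and recombination and gene positions are broadly conserved. For every pair, obtain the covariance of divergence d with recombination r, both chromosome-wide and in the central half. Try neighboring boundaries too. Graph both against split time T, using

Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r),

where k is substitution rate. Bootstrap the same blocks in every pair, and present both slopes.

Central values that sink further below zero with age imply that higher-recombination windows substitute more slowly. More effective removal of harmful mutations could explain this, although mutation rates, exon density, GC content and ancestral population sizes need consideration. Evidence across studies is mixed, so establish the pattern separately for each finch autosome.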